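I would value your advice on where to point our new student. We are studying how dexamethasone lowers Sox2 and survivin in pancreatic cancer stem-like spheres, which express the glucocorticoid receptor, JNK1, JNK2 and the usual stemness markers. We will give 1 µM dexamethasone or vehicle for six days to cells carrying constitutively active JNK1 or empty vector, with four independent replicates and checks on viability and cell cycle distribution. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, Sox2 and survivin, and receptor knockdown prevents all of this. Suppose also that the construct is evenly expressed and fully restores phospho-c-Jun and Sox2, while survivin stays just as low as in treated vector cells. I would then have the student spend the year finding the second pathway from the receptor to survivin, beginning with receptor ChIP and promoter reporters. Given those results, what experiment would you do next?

Those results would establish a good deal. Receptor knockdown ties the response to the glucocorticoid receptor, and even expression of the construct rules out a large untransduced population hiding a rescue. The return of Sox2 shows that the construct does useful work in these cells. Survivin falls when cells die or accumulate in G1, but your viability and cell cycle checks would reveal that, and I will assume they show no important shift.

What does restored phospho-c-Jun tell you, though? It shows that enough kinase activity is present to phosphorylate that one substrate, and active JNK1 can achieve this by itself. You would see the same band if JNK2 remained switched off. Your spheres express both, and MKP-1 can dephosphorylate both, as well as p38 and, to some degree, ERK. Adding active JNK1 leaves the phosphatase induced, so its other targets presumably stay suppressed. JNK1 and JNK2 overlap in function, but they are not interchangeable for every substrate.

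Suppose, then, that Sox2 depends on JNK1 while survivin depends on JNK2 or another MKP-1 target. Dexamethasone would lower both proteins, receptor knockdown would protect both, and your construct would restore phospho-c-Jun and Sox2 while leaving survivin low. That is your entire result, produced by a single route from the receptor through MKP-1. Your student could spend a year looking for a separate route that does not exist. Promoter reporters might even encourage the search, since they also respond to indirect regulation. A second pathway remains quite possible, but these data give me no strong reason to prefer it.

I would next knock down MKP-1 and repeat the dexamethasone treatment, using two independent sequences and confirming that phosphorylation of both endogenous JNK1 and JNK2 is preserved. That should take weeks and would tell you where the pathway branches. If survivin recovers, point the student downstream of MKP-1, starting with JNK2. If it still falls while both kinases remain active, the search for a second pathway has earned its year.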